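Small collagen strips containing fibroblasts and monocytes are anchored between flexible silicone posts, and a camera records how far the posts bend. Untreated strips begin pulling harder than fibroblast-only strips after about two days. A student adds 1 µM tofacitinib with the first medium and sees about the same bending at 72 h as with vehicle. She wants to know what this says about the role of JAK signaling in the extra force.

**1. Has she shown that JAK signaling is unnecessary?**

No. She has tested one schedule in a process lasting days. In attached co-culture gels, tofacitinib can fail from the start but largely stop contraction when first given a day later, while TGF-β receptor inhibition works only at the earlier of those times. Reading posts instead of gel area does not remove that risk.

**2. What should she run next?**

She should divide each donor's strips into triplicates for vehicle, drug at 0 h and drug only at 24 h, adding it to the existing medium with matched vehicle. After checking that the extra pulling has not begun by 24 h, she should compare 72 h deflection using paired donor means, chiefly delayed against vehicle. A negative needs confirmed phospho-STAT3 suppression in parallel strips. The best hour is poorly established, so other times within the lag deserve testing.

**3. Would fresh drug every day do instead?**

Not reliably. Replenishment addresses drug loss, but adaptation and opposing early effects on monocytes remain possible. Only strips left untreated at first avoid early exposure.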